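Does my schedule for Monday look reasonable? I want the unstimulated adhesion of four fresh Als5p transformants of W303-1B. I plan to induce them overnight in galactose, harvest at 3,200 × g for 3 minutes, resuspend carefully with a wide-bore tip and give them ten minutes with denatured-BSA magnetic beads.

Cross out the harvest. That one spin, even with careful resuspension, increases initial adhesion and aggregation in these cells about 1.7-fold, so you would be measuring four already stimulated samples. Returning them to the same medium does not prevent it.

Make the change on Sunday by including 50 mM MOPS, pH 5.5, in your selective medium with 2% galactose. On Monday, at an OD of at least 1.0, gently transfer 1 ml aliquots of each transformant and add the beads to the culture as it is.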